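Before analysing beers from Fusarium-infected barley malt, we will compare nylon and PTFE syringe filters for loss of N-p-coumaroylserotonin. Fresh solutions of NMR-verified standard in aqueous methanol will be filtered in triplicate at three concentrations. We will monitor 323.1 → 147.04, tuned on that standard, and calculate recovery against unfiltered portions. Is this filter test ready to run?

Review: I paused at the reliance on an expected identity, since different species can share a measured position. Folded, uncut DNA, for instance, can migrate with a cleavage product and be taken for it. In beer from F. culmorum-infected malt, the feature at this mass is likewise an impostor, giving cinnamoyl at 131.050 instead of 147.044, with its extra oxygen on the amine half.

Such a mistake requires a sample whose contents are being inferred. These vials contain only solvent and a compound of independently established structure. The substance used for tuning is the very substance being measured, and 147.04 is its proper acyl ion.

Run the test as written. Divide filtered by unfiltered peak area, and choose the membrane with high, consistent recovery across all three concentrations.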